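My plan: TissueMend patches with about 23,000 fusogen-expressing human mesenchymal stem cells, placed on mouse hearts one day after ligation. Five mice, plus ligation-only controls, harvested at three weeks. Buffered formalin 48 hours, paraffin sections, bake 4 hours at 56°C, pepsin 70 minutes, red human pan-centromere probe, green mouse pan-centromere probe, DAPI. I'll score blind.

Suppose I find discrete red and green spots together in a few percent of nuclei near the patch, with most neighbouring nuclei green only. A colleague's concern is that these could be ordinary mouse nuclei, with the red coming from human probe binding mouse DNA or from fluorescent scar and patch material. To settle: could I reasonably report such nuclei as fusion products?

Your green-only neighbours are a useful test of your colleague's first concern. Human centromeric alpha satellite differs greatly from mouse satellite DNA, so cross-hybridisation should be slight at normal stringency. If the washes were too permissive, every mouse nucleus would offer the same targets, and you would see red widely, including in remote myocardium and ligation-only hearts. It would hardly pick out a few percent of nuclei while sparing identically treated cells beside them.

Autofluorescence is real in infarcts and collagen patches, and your ligation-only hearts control for scar but not for patch. However, collagen fluorescence is fibrous and extracellular, while lipofuscin and blood-derived pigment lie outside nuclei and usually glow in several channels. To explain your result, these would have to form discrete, red-only, centromere-sized spots within the DAPI volume, which is unlikely.

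The remaining possibility is that a human nucleus, or an engulfed fragment of one, lies above or below a mouse nucleus. That could contribute occasional false positives where cells are crowded, but focusing through each candidate, ideally with a confocal stack, should distinguish two bodies from one nucleus with intermingled spots.

So yes, you could reasonably report these as human-mouse fusion products, scoring only nuclei with both signals inside one continuous outline and giving the ligation-only background alongside. Express the frequency as a fraction of nuclei near the patch, remembering that it omits fused cells whose nuclei stayed separate. Identifying the mouse partner or crediting the fusogen would need further comparisons, but neither is required to report fusion.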